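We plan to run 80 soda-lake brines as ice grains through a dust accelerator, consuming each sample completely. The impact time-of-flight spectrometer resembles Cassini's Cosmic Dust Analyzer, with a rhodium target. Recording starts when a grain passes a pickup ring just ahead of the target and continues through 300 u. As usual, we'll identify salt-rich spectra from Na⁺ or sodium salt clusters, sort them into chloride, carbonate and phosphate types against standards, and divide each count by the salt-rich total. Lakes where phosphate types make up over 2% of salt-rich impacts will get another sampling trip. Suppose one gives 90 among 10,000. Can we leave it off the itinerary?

Your lake comes out at 0.9%, with a counting uncertainty of about 0.1 percentage point. Reaching 2% would take 200 phosphate spectra, so chance is no concern. You would need a bias that hides more than half the phosphate types or more than doubles the salt-rich total.

The denominator deserves a look, because sodium ionizes so readily that contamination on a target can give Na⁺ even from nearly pure ice. But your grains are made from brine. Assuming a diameter of a micrometre and sodium near one molar, each carries about 300 million sodium ions, whereas even a full monolayer beneath its footprint holds only around ten million. Freezing can distribute salt unevenly, but to reverse the decision, some 5,500 of your 10,000 spectra would have to be salt-poor impostors. That is implausible for this feedstock, and would be conspicuous when you sorted them against salt standards.

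Carryover is also small. Ten thousand such grains have a combined footprint of about 0.01 mm², and all 80 samples would cover less than 1 mm². Any residue that a grain does meet must compete with its own large salt load.

As for missing phosphate, the useful sodium phosphate clusters at 125, 165 and 187 u lie well inside your recording window. They are clear of rhodium at 103 and 206 u, and the pattern differs from the main chloride peaks at 81 and 83 u and carbonate at 129 u. Because the pickup ring starts the recording before impact, a grain needn't produce a strong ion signal to trigger it. Minor phosphate could go unnoticed within a carbonate-type grain, but your rule concerns the share of phosphate-type impacts, which is what you have counted.

Although the sample is gone, there is little risk that this lake really exceeds your threshold. You can leave it off the itinerary.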